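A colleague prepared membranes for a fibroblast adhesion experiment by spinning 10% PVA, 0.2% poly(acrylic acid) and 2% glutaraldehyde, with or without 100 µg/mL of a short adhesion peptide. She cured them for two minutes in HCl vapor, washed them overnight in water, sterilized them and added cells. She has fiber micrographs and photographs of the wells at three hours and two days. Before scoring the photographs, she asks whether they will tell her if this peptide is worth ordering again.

Images like these record how cells respond to whatever remains in a membrane after processing. Acid vapor stabilizes the fibers, but blended peptide still diffuses out steadily in water. An overnight wash can therefore leave both sets behaving like plain PVA, with nothing amiss in the micrographs. The early photographs add a second difficulty, since most cells settle and cling weakly even without peptide. She cannot judge the peptide from this run.

She should spin new membranes and make 1 M NaOH their first soak. Base cannot restore what the old ones have lost, and neither heavier loading nor 1 M HCl is a substitute.

The new batch should be cured promptly and held dry under vacuum. It then goes directly into the NaOH for 12 hours at room temperature, with precautions for a corrosive liquid. Next she should change it through culture medium until the pH no longer departs from that of fresh medium. After mounting, it needs 12 hours under ultraviolet light and 6 hours in DMEM at 37 °C. She can then add 30,000 to 100,000 cells in 500 µL to each well of an eight-well plate. She should test extracts for toxicity and, if necessary, quench aldehydes after the alkali step.

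The useful readout is a count of attached and floating cells after 10 minutes at 50 rpm, a few hours after seeding. Blank membranes must also receive NaOH, which can affect adhesion by itself. Free peptide at 100 µg/mL should compete, scrambled peptide should not, and layers should develop within two days.

These conditions rest on one formulation, so retention deserves a direct check. She can follow fluorescent peptide in membrane and liquid through 24 hours in water or base, then move the treated pieces into water for another day. That requires pH-matched standards and a control of dye alone in alkali.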